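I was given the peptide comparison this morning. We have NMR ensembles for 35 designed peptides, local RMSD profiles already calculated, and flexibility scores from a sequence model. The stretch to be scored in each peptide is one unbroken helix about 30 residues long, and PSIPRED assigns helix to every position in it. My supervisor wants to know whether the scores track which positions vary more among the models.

Could the model earn a correlation just by telling loops from helices and strands? That happens when profiles mix those states, and then I would require it to beat a predicted coil > strand > helix ranking. But every residue here is helical, both observed and predicted. There are no loops to recognize, and that ranking would be constant, leaving its correlation undefined. The ordinary analysis will do. I'll calculate Spearman's correlation between score and RMSD for each peptide, averaging tied ranks, and report the median and spread as agreement with ensemble variability within these helices.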